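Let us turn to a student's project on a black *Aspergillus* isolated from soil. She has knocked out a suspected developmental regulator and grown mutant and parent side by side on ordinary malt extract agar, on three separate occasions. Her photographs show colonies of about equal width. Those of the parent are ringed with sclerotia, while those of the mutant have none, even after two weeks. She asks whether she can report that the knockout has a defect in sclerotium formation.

Before you interpret an empty plate, ask what the parent did. With the common laboratory strain of *Aspergillus niger*, the parent makes essentially no sclerotia on ordinary agar, so a mutant without them tells you nothing. There you would prepare extra plates, spreading 25–100 conidia on malt extract agar with 1% Triton X-100 and growing them for six days at 30°C. You would avoid minimal and complete media, on which that induction fails.

Now look at her photographs again. Her parent is ringed with sclerotia on the very medium where the mutant has none. Her conditions already bring out the trait, so she has no reason to add detergent. The mutant also grows as well as the parent, and two weeks of observation argues against a short delay.

The straightforward reading is therefore right. She should count sclerotia per colony, compare the strains within each run, and report a defect on malt extract agar. As with any knockout, restoring the gene would confirm that its loss is responsible.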